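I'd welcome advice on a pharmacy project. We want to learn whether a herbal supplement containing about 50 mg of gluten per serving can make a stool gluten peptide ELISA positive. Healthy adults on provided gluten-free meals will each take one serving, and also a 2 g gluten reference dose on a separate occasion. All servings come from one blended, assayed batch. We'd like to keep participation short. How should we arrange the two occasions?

Variation between servings would ordinarily be my first question, but your blended batch settles it. What matters more is that a large reference and a small unknown pass through the same person, with pressure to put them close together. A system that discharges its load in instalments can appear empty between them, so moving on at the first clean result lets the reference supply the unknown's signal.

You could end up blaming the supplement for positives caused by your own 2 g, or by bread eaten before enrolment. Following gram quantities, stool peptides can come back after several clear days, a week or longer after the gluten was swallowed. They come back at about the levels you would expect from your supplement, so neither a negative beforehand nor the size of the reading establishes the source.

Start with more than a week of your meals, and insist on negative stools too. I would choose two weeks, though that interval hasn't been tested. Give the supplement first, because 50 mg needs only about four days before the next dose, whereas leading with the reference would cost a second long wait. Collect all bowel movements, homogenise them and run at least two aliquots each. Credit the supplement with positives from 12 to 72 hours after the serving, treating that window as provisional since it comes from gluten capsules, and give the reference on day four or five.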